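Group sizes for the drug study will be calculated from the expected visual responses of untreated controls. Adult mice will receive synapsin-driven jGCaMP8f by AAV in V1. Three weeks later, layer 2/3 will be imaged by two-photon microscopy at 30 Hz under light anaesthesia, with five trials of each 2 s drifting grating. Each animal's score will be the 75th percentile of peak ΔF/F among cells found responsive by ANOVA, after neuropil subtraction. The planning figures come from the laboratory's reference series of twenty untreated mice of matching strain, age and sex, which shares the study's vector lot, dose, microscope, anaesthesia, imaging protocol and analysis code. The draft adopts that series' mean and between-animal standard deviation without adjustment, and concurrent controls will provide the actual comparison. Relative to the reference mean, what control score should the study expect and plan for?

A ΔF/F score depends on much besides how strongly neurons fire. Indicator expression, baseline brightness, neuropil subtraction and anaesthesia can all move it, and a fast indicator sampled at 30 Hz will not have every peak caught exactly. These would worry me if the planning figure came from another indicator or another laboratory. Here the vector lot, dose, microscope, anaesthesia, protocol and code are shared, so their effects are already contained in the reference mean.

The scoring has biases of its own. With only five trials, noise can inflate a peak, and keeping only cells that pass an ANOVA favours the larger responses. Taking the 75th percentile then places the score above that of a typical responsive cell. But the reference animals were scored in exactly this way, and I am predicting that same score in new animals. Discounting it for these biases would introduce a mismatch.

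Is there any reason for the reference mean to be unusually high? An estimate picked because it was impressive tends to shrink on repetition, but this is the laboratory's reference series of untreated mice, with nothing to suggest such selection. Strain, age and sex match too. The standard deviation is between animals, which is the right level for choosing the number of mice, so the many cells per animal create no false precision.

Ordinary sampling error remains. With twenty mice, the standard error of the mean is about 0.22 of the between-animal standard deviation, and the standard deviation itself is uncertain by roughly 16%. That makes the calculated power approximate, without telling me to move the expected score either way. Gradual changes in the equipment or stored vector are possible, but none is indicated, and concurrent controls will keep a shared shift from being mistaken for a drug effect.

I would expect controls to score at the reference mean, give or take sampling variation, and I am fairly confident of that. The draft should use the mean and standard deviation as they stand.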